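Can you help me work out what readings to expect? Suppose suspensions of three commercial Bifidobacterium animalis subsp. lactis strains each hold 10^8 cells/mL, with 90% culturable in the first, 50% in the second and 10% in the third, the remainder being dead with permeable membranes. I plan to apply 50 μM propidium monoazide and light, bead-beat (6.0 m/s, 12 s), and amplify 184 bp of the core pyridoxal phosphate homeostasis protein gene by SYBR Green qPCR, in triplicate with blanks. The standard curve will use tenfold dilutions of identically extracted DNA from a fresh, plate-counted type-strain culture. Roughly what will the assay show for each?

Let's start with what makes the signal. SYBR Green reports amplifiable copies of our target, and propidium monoazide removes copies from cells whose membranes let it in. The dead cells here are all permeable, so the surviving template should come from the culturable ones. If the dye did nothing, we would read about 10^8 cells/mL for all three.

Could dead-cell DNA leak through? A 184 bp amplicon is fairly short, so some copies may escape modification. Our hardest case is the third suspension, with nine dead cells per live one. We would need about 11% of the dead-cell signal to survive to double that reading. With 50 μM dye and good illumination of a reasonably clear suspension, a rough expectation is 1% or less, which adds at most about 9% there and almost nothing to the others. A heat-killed aliquot treated alike would show us that floor.

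We might also wonder whether 12 seconds of beating opens all these tough Gram-positive cells. It may not, but our standard is the same, genetically very uniform subspecies extracted identically, so the loss should largely cancel and the core gene should amplify equally well. Differences in clumping or genome copies per cell between fresh and commercial cultures could shift the absolute values modestly, but are unlikely to obscure a ninefold spread.

So we should expect roughly 9 × 10^7, 5 × 10^7 and 1 × 10^7 CFU equivalents/mL, close to the plate counts. With efficient amplification, the second will cross threshold about 0.85 cycles after the first, and the third about 3.2 cycles after the first. Blanks should be negative or show only a late signal with a different melting peak.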